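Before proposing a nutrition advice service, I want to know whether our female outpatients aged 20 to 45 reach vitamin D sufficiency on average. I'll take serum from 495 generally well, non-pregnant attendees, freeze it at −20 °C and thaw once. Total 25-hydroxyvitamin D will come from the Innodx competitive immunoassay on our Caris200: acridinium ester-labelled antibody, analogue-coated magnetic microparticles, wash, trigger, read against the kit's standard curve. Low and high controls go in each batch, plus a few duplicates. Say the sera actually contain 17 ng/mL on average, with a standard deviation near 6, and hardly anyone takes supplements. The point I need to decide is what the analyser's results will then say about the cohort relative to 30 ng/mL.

The useful comparison is between your 13 ng/mL shortfall and the errors the measurement could introduce. With 495 women and a standard deviation of 6, the standard error is about 0.27 ng/mL, so only a large systematic error could close that gap.

The main candidate is bias from cross-reactivity or the serum matrix. To turn 17 into 30, the assay would have to read about 76% high, whereas routine immunoassay biases are more like 10 to 20%, or roughly 2 to 3 ng/mL here. Metabolites such as 24,25-dihydroxyvitamin D might add around 1 ng/mL, and 1,25-dihydroxyvitamin D is hundreds of times too scarce to matter. Under-recovery of the D2 form is of little concern with so few supplement users, and would lower the result anyway. Excluding pregnancy also removes a major cause of raised binding protein, although oral contraceptives may affect some individual readings.

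I also considered whether the assay could run out of range. Most of your sera will lie between about 5 and 29 ng/mL, far below the usual upper limit. A few may fall below the quantification limit, but even an error of 3 ng/mL in 5% of samples moves the mean by just 0.15. The analyte is also stable enough for storage at −20 °C and one thaw.

You should expect the analyser to report a mean near 17 ng/mL, plausibly 14 to 20 allowing for method bias, with a 95% confidence interval of about ±0.5 around the measured value. Only a few percent of the women are likely to reach 30, and roughly two thirds will read below 20, although that fraction is more sensitive to bias. The results will correctly show that your cohort falls well short of 30 ng/mL on average, and your plan is adequate to establish that.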